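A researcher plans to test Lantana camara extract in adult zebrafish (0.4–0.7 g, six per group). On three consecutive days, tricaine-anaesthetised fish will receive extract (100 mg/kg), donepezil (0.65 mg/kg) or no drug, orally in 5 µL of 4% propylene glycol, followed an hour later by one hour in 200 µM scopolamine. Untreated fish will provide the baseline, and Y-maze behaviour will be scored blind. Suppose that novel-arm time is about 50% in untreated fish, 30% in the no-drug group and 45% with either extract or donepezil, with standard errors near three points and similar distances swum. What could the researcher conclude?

The researcher could conclude that the extract, at 100 mg/kg, largely protects Y-maze novel-arm preference in scopolamine-exposed fish, with an effect similar in size to that of donepezil.

Novel-arm time falls from 50% to about chance level in the no-drug group, and either treatment recovers 15 of those 20 points. The standard error of a difference is roughly four points, so the improvement is about three and a half standard errors and is convincing even with six fish per group. Similar swimming distances argue against sedation or hyperactivity as the explanation, and blind scoring guards against observer bias.

Propylene glycol could only create this difference if the groups received it unequally. All three scopolamine groups get the same 5 µL of 4% solution, along with the same anaesthesia and handling, so the improvement is attributable to the extract. The clear deficit and the response to donepezil also show that the solvent has not masked the assay's response. The results support protection of spatial memory in this model, although they do not identify a mechanism or establish exact equivalence to donepezil.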